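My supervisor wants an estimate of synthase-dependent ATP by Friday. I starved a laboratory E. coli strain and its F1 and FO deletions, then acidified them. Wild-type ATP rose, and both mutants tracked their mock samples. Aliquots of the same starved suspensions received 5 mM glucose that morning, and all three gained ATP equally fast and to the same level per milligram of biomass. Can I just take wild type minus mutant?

A hasty subtraction would overcredit the synthase if the mutant were flat because starvation had left it unable to make ATP by any route. That can happen with an F1 deletion, and the warning sign is a feeble response to glucose, which supplies ATP through substrate-level phosphorylation.

Your glucose aliquots rule that out. They came from the very suspensions you acidified, and both mutants matched wild type. Your FO deletion also leaves no residual acid response to account for. So yes, go ahead, with no further experiment.

For each strain, work out the change in ATP per milligram from time zero after acid, and remove the corresponding mock change. Then subtract the F1 deletion's corrected value from the wild type's at each time point. Show the same calculation for the FO deletion beside it, with the variation among your replicates. Since both mutants follow their mocks, you can tell your supervisor that essentially the whole rise appears to require intact synthase under these conditions. Keep the claim to starved, acidified cells, because this assay does not show how growing cells make ATP.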